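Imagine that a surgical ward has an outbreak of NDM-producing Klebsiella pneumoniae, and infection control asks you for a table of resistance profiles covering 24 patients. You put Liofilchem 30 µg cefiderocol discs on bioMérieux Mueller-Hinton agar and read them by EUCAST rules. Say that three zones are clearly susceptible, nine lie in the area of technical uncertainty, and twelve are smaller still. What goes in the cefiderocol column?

A table written this afternoon would call at least half of these isolates resistant, and the ward might abandon one of its few remaining drugs on evidence that microdilution often fails to confirm.

Your instinct will be to retest the nine uncertain zones. Do so, and expect around nine in ten such isolates to be susceptible. But look hardest at the twelve smaller zones. With this organism and these materials, about three quarters of isolates in that range also test susceptible by commercial microdilution. An outbreak may involve a single strain, so your own proportion could differ, and some small zones are resistant by both methods.

Enter three as susceptible and twenty-one as pending. Inoculate those twenty-one at 5 × 10⁵ CFU/mL into cefiderocol dilutions in iron-depleted, cation-adjusted Mueller-Hinton broth, alongside E. coli ATCC 25922. Incubate in air at 35 ± 1°C for 18 ± 2 hours. Subject to current EUCAST breakpoints, an MIC up to 2 mg/L is susceptible and anything higher is resistant. Fill in each patient's row from that MIC.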